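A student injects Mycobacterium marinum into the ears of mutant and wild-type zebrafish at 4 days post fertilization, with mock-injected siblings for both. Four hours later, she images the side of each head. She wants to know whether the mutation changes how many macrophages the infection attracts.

**Why would counting within the otic vesicle mislead her?**

At this age, qualitative imaging suggests that macrophages enter poorly and gather nearby. Strong and weak responders could both have nearly empty ears.

**What should she count?**

She should add the cells in a surrounding band to those inside, then subtract each genotype's mock mean from its infected mean. The band, fixed beforehand, ends where infected and mock wild-type cell densities meet.

**How could she keep an inside-only count?**

She could repeat the injections at 3 days, when macrophages enter more readily.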